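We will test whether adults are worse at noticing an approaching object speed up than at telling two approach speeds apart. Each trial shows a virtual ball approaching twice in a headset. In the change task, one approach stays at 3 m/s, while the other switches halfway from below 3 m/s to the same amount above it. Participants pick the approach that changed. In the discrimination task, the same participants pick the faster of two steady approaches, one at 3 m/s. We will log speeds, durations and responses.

**Scoring.** With V = 3 m/s, the changing approach runs from V − d to V + d. Our stimulus variable will be d, the end speed minus V. This choice matters most, because participants can succeed by comparing start or end speeds across approaches, and these differ by only d. Using 2d would double their apparent threshold. Also dividing by the starting speed would turn a Weber fraction of 0.20 into 0.50.

**Fitting.** For each participant, we will fit change accuracy against d and discrimination accuracy against Δ, the test speed minus V. Both thresholds will be read at 75% correct, using world speeds throughout and never mixing in retinal expansion rates.

**Reporting.** The main figure will show d/V beside Δ/V. The full step will appear as a labelled secondary analysis. A deficit confined to that scale will not count as poorer speed sensitivity.

**Inference.** We will calculate d/Δ within participants and report its geometric mean with a 95% confidence interval. Assuming independent Gaussian noise σ on each speed estimate, discrimination gives d′ = Δ/(√2σ). Comparing end speeds gives d/(√2σ), predicting a ratio of 1. Comparing within-approach changes gives 2d/(2σ), predicting 0.71. An interval wholly above 1 will suggest a cost beyond scoring.

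**Cue check.** Discrimination blocks will include equal-speed catch trials in which one approach lasts longer and travels farther. We will test choices against 50% with a two-sided binomial test. Calling the longer approach faster suggests reliance on distance, while avoiding it suggests reliance on duration.

**Limits.** Evidence about which strategy people use is modest, and matching thresholds will not prove that they compare end speeds. To isolate perception of the step, a follow-up would vary base speed between approaches enough to make that comparison useless. Our end-speed prediction would not carry over to that design or to single-interval trials, and the factor of two would vanish for steps starting at V.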